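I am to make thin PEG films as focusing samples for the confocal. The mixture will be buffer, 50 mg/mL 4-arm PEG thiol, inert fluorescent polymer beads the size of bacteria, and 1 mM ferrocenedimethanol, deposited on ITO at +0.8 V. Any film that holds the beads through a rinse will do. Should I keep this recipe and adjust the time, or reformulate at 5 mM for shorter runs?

Relying on time to make up for a slow supply gives me pause. It fails if a second consumer removes the supply about as fast as it comes. That is probably what happens with live E. coli, which seem to turn oxidized mediator back before it can crosslink anything. Below about 2 mM, those mixtures pass charge and hardly gel.

But that needs something in the suspension that can reduce the mediator in competition with the thiols. My particles are inert, and resemble bacteria only in size. Bead suspensions gel even at 0.5 mM, so the threshold for cells has no bearing here.

I'll keep 1 mM, deposit until there is enough film to hold the beads, then rinse and take it to the microscope.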